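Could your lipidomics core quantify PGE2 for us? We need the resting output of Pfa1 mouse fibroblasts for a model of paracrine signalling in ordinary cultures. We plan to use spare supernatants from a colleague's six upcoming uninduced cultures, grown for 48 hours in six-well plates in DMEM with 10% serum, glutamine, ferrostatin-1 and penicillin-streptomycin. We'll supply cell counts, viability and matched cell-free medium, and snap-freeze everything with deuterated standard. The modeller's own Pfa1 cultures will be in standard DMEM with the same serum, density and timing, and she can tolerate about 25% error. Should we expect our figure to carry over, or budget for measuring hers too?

The cell line, serum, density and timing all match, which removes several of the usual reasons for PGE2 output to differ between cultures. Your cell-free medium accounts for what the serum contributes, counts and viability allow normalisation, and the deuterated standard corrects for losses after collection. Because the cells are uninduced, they should also retain GPX4, so you are not sampling a knockout.

The two media are still different, though, because your colleague's contains ferrostatin-1. It is easy to regard that as inert when there is no ferroptosis to prevent, but it is a radical-trapping antioxidant that acts on lipid oxidation in healthy cells too. PGE2 is itself a product of lipid oxidation. Cyclooxygenase needs hydroperoxide to activate it and works through radical intermediates, so a compound that lowers the peroxide supply, or interferes with that chemistry, could reduce output while the cells look entirely normal.

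Intact GPX4 may already keep peroxides low enough that ferrostatin adds little. Equally, resting cells with little peroxide may be just where cyclooxygenase activation is most sensitive to a further fall. I cannot tell you the size of the effect, but with exposure throughout the 48 hours, I have no grounds for promising that it stays within 25%. None of your controls would reveal it, since the blank has no cells and all six cultures receive the compound. They could agree closely and still give the modeller too low a source term.

Testing cultures with and without ferrostatin would settle the mechanism, but she only needs the output in her own conditions, and the untreated arm would supply that by itself. The spare supernatants save just a plate and two days of culture, while costing as much to analyse.

Budget for measuring hers, and send those in place of the spares. Six cultures in her ferrostatin-free medium, with the matched blank, counts and freezing procedure you already planned, will give the figure that belongs in the model.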